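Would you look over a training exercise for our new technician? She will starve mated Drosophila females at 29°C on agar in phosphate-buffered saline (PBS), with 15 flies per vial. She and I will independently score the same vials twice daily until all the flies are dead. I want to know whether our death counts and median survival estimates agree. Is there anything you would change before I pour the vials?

Your usual medium suits this job. I would reconsider it if you needed survivors deep into a fast, or hoped to infer energy reserves from the time of death. In at least one laboratory background, females at 29°C live longer on agar with the holidic diet's minerals and buffer than on PBS, so the medium affects both the sampling window and the meaning of survival.

You, though, are comparing two people looking at the same vials. Whatever PBS does to those flies is identical for both observers, and agreement requires neither late samples nor fuel measurements.

Agree beforehand on what counts as dead, such as no movement after a gentle tap. Score within a few minutes of one another, alternate who goes first and keep your sheets separate. Transfer survivors every second day, after both of you have counted. At the end, compare counts vial by vial as well as the medians, since similar medians can hide disagreements.

Go ahead and pour the PBS vials.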